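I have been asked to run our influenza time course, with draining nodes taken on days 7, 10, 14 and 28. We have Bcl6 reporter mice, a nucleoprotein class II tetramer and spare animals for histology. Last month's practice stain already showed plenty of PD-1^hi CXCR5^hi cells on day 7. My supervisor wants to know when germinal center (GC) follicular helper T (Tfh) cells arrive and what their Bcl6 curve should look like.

It is tempting to answer "day 7," but GCs generally start after that and peak near day 14. Dendritic cell priming gives intermediate Bcl6, and the top level needs further differentiation with B cells. So I should draw a curve that climbs steeply within the high gate. Memory precursors shouldn't drag it down much, since those IL-7Rα+ cells mostly occupy the lower gates.

Above all, I need independent evidence of GCs and a quantitative Bcl6 reading.

1. At every harvest, I'll count GC B cells and look for GL7+ IgD-negative areas in sections.
2. I'll divide tetramer-positive CD44^hi CD4+ cells into CXCR5-negative, intermediate and high gates, with the same boundaries throughout.
3. I'll record reporter mean fluorescence intensity (MFI), including that of naive cells. Percent positive would make the early and mature stages look alike.
4. I'll calculate (high MFI − naive MFI) / (intermediate MFI − naive MFI). It should be near 1 before GCs and well above 1 at their peak. Raw MFIs go beside it because the denominator can move.
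5. I'll write "GC-Tfh" only where GCs exist and Bcl6 is clearly above intermediate, then see whether their frequency follows GC B cells.
6. Once expansion subsides, I'll split the intermediate gate into Tigit+ IL-7Rα-negative cells, which lean toward GC-Tfh, and Tigit-negative IL-7Rα+ cells, which lean toward memory. Bcl6 should step up from Tigit-negative to Tigit+ to GC-Tfh. I'll skip this on day 7, when nearly all responders carry Tigit.

Other labs have had mixed results, so I'll check the rise and measure its size in a pilot before promising a number. Day 28 could be lower if GCs are waning. Even a clean curve will only compare populations, without showing that individual early cells become GC-Tfh.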